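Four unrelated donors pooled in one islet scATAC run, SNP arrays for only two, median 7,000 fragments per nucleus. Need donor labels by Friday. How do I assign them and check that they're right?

Use cellsnp-lite and Vireo, which accepts partial genotypes. Your depth should suffice. Match the arrays' build and strand to your BAM, then count common SNPs in called nuclei with UMI counting off. Run Vireo for four donors without genotypes first, keeping the arrays as an independent check. Souporcell is a good fallback.

Each array should clearly match one cluster. Impute if overlap is thin. The other two will separate, but naming them takes outside information: chrY and XIST accessibility if their sexes differ, otherwise existing sequencing or a few discriminating SNPs typed from leftover tissue. Start that today, or label them unknown A and B.

Keep assignments above 0.9 probability and cross-check doublets with AMULET. Each donor should contribute alpha and beta cells, with totals roughly matching your pooling.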